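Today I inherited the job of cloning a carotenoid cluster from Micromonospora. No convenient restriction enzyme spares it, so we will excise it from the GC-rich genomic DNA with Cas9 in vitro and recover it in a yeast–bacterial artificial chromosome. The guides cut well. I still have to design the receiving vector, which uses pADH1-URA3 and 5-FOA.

Cas9 frees my fragment, but yeast must still find it among everything else. The roughly 130 bp available between promoter and URA3 permits only short hooks, which may fail, yet abandoning URA3 invites empty vector. So I'll bracket the entire cassette with 1 kb arms, copied from just inside the Cas9 cuts, and open the vector between promoter and gene. Cells that rejoin it will die on 5-FOA, and cells that exchange cassette for cluster will live. The layout is only lightly tested, so I'll confirm both junctions and the interior by PCR.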